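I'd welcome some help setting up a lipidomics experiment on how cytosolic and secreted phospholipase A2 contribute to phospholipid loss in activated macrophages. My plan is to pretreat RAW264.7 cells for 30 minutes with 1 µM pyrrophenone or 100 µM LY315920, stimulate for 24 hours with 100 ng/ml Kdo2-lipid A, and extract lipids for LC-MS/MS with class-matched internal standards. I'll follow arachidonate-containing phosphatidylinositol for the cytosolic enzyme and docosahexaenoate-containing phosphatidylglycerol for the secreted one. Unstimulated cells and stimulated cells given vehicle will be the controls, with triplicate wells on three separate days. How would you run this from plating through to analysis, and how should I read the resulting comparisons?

LY315920 at 100 µM far exceeds its nanomolar potency, but it enters cells poorly and targets a catalytic site unlike those of the intracellular PLA2s, so cross-inhibition is unlikely. Pyrrophenone is reasonably selective at 1 µM.

Plate overnight, match vehicle across wells, pretreat, and stimulate with inhibitors still present. Wash cold, extract with standards, and normalise to protein or DNA. Average the triplicates and analyse days as blocks (n = 3).

Stimulated vehicle versus unstimulated cells defines the loss. Rescue of arachidonoyl-PI by pyrrophenone implicates cPLA2α, while rescue of DHA-PG by LY315920 implicates secreted PLA2. Each inhibitor leaving the other lipid unrescued would confirm separate roles.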